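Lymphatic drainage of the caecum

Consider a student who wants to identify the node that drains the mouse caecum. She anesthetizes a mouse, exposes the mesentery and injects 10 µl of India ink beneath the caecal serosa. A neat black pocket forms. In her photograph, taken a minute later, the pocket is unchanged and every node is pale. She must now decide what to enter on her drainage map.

Such pictures arise because India ink, like graphite, stays in the intestinal subserosa without visibly draining, even after a correct injection. She should repeat the injection with 10 µl of black Chinese calligraphy ink, which stays local yet reaches the node within seconds, and photograph at one minute. The large node nearest the caecum should darken. Switching to 2% Evans blue or Chicago blue would give drainage too widespread to assign. Because these observations cover only one brand of each ink, she should first check that her bottle drains from the ileum.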